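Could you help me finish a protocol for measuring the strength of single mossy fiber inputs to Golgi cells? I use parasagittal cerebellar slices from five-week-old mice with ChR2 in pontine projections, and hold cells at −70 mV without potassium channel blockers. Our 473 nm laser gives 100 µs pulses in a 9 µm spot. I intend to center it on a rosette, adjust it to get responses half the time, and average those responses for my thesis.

A quick average at that setting could make the connection look two to three times weaker than it is. Just above threshold, a rosette can produce delayed, erratically timed currents resembling minis, about 40% of full size even with failures removed. The likely reason is that sluggish depolarization lets in too little calcium for normal release. I would give every rosette the following calibration.

1. Locate a responsive spot with no responsive neighbors. Work upward from an ineffective energy (power × duration), recording 80–100 trials per setting.
2. Look at least 10 ms past each pulse so that you do not score late events as failures. Make separate plots of failure rate, success amplitude, latency and jitter, which is the SD of latency.
3. Fit mean response versus energy with a sigmoid, and express energy relative to its midpoint when pooling rosettes. Midpoints may span a twentyfold range.
4. Select the first energy at which both amplitude and failure rate have stopped changing and timing is precise. Expect roughly 1–2 ms latency and 0.1–0.2 ms jitter. Around 15% of trials may still fail.
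5. Put only these plateau amplitudes in your estimate. Do not reject a site because its successes grew just above threshold, but do distrust a second jump after the plateau.
6. Let your narrow beam provide the selectivity. At the chosen energy, walk it away 2 µm at a time, and expect to lose the response within about 9 µm. Avoid going brighter, because ChR2 saturates centrally while the excited region expands.
7. Collect miniature and electrically evoked currents for comparison, and finish with TTX. It should eliminate the light response, although that alone does not show that release was normal.

The evidence is slim even at this synapse, and not every lab sees the same behavior. Treat my figures as guides, and compare threshold with plateau responses in your first cells.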